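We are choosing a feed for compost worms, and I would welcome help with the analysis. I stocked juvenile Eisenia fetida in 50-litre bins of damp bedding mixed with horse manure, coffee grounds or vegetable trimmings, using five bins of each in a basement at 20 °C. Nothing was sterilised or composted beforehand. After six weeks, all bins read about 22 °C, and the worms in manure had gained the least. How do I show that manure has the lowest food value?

Most people would run an analysis of variance on final weights and cite the shared basement as proof of equal conditions. That can show that the worms differed, but it cannot show why. Damp organic materials heat as they decompose, each on its own timetable, and a bin that is cool in week six may have been hot in week one. With fly larvae, feeds that end at similar temperatures can be more than 20 °C apart earlier. The size in worm bins will depend on volume, depth and airflow, so measure it in a new run.

1. Above all, take a core temperature from each bin at least daily, starting at mixing. Add pH and edge readings, and note where the worms are, since they may shelter along the walls.
2. Weigh a sample from each bin daily, handling the worms gently. Their percentage growth per day is 100 × ln(later weight / earlier weight) / days elapsed.
3. Put growth, pH and temperature on one time axis. Compare when the bins peak, how high and for how long. Test the feed-by-time interaction in a repeated-measures model with the bin as the unit.
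4. Count surviving worms, and check whether growth dipped during or after warm spells. Total the time above several thresholds, such as 25, 30 and 35 °C, because a published ambient limit does not apply directly to a core that worms can leave.
5. If the histories agree, heat becomes a minor concern. If they disagree, present growth as the joint outcome of the feed and the environment it produced. Statistical correction is unreliable when just one feed heats.
6. To isolate heat, set up cooled and uncooled bins of every feed, keeping ration, moisture and stocking density fixed. Make sure the cooled bins follow matching curves. A smaller weight deficit under cooling points to heat.

Until then, say that the earlier temperatures went unrecorded and that you cannot distinguish poor food from overheating.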